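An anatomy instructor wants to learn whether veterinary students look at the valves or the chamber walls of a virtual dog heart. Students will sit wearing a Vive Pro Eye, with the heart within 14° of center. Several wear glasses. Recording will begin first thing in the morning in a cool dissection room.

**Question 1. How should she prepare a student who wears glasses?**

She should let the headset warm until neither set of lenses mists up when worn, then fit it with the bottom flaps folded down and calibrate. Glasses tend to press that rubber over the tracker's illuminators, and fog is commonest in cold rooms and first sessions. This advice comes from informal experience.

**Question 2. If calibration fails although the heart looks perfectly clear, is exclusion justified?**

No. Illuminators can be covered while the view is unobstructed. She should look for displaced flaps and mist, refit, and try again. With the flaps down, calibration usually works.

**Question 3. Does a pass make the recording usable?**

A pass is insufficient, because accuracy and precision remain worse with glasses. Each session needs head-fixed targets covering the heart's extent and depth. Using 0.5 to 1.5 s after each onset, she should find the angle between gaze and the eye-to-target line. Its mean gives accuracy and its standard deviation gives precision. She should record if valves and walls are distinguishable, and otherwise refit and measure again.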